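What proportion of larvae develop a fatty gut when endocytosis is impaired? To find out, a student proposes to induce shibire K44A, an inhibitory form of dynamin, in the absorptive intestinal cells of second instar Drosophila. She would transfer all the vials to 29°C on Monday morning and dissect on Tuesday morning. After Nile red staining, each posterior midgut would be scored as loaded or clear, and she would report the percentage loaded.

Her percentage can be derived one animal at a time. Say that a responding gut becomes visibly loaded at time A and clears at time B. Dissection at time T scores it as positive only when A < T < B. Thus:

Fraction scored loaded = fraction that ever load × fraction of those still or already loaded at T.

She wants the first factor, so she must make the second as large as possible. Waiting helps only until guts begin to clear. With this construct in second instar absorptive cells, most of the posterior midgut is full of droplets at 6 hours, and hardly any remain at 24. Nothing in the calculation requires the cause of that loss, which has yet to be identified. Tuesday's score would badly undercount responders.

She should first stain separate groups at 0, 6 and 24 hours, each beside equally warmed larvae carrying only the expression driver. Once she sees filling and clearing confined to the K44A animals, she should score on Monday and report the percentage loaded at 6 hours.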